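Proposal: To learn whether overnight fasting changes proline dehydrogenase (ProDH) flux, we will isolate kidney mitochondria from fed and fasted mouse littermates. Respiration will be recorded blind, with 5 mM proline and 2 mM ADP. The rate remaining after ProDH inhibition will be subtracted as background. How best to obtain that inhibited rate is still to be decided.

Review: You are letting a drug define your zero. Any target activity that it misses gets subtracted along with the background, and the amount missed can change from tissue to tissue.

Here an ineffective inhibitor would make ProDH flux look negligible in both groups, erasing any fasting effect. Expect this with S-5-oxo. Although 10 mM inhibits proline respiration in mouse liver mitochondria, it has essentially no effect in kidney, a discrepancy that remains unexplained. What survives it cannot be called ProDH-independent.

Use tetrahydro-2-furoic acid (THFA), which acts in both organs. Pilot 2, 5 and 10 mM at your fixed proline concentration, and confirm inhibition by a direct enzyme assay in permeabilized mitochondria from each feeding group. Because even the top dose may leave some activity, report the difference as THFA-sensitive respiration.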